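A microscopist staining nematode larvae would naturally assume that one digestion time opens every strain's outer cuticle to antibodies. Yet strains differ widely, for unknown reasons. A fixed time leaves some sealed and falsely unstained while others disintegrate, so each tube must be watched until it is ready.

A chemist measuring the sugars in cellulose has a related difficulty. The customary hour in strong acid leaves some coarse powders partly undissolved, probably because acid enters them slowly, and glucose reads low. Milling and longer swelling improve recovery.

In both cases, the assay reports only what the preparation has exposed.

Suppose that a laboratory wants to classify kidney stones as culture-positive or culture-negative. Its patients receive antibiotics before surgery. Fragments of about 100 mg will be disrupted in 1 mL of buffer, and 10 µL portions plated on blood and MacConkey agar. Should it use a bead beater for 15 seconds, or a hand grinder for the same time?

The stone corresponds to the cuticle or the packed powder, and bacteria probably remain inside any coarse pieces. Each plate receives just 1% of the suspension, so incomplete release can reduce a few colonies to none. Colonized stones would then be classified as negative.

The cellulose remedy of longer treatment cannot simply be borrowed, because these targets must stay alive. Where the balance lies has to be learned from stones themselves: one short beating appears to gain more through release than it loses through killing. Brief grinding misses roughly a quarter of positive stones, although that figure is provisional.

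The laboratory should therefore beat each fragment once, with metal beads in a reinforced tube. It should start at 15 seconds and about 8,000 rpm, using spare material to find the shortest run that makes a slurry.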